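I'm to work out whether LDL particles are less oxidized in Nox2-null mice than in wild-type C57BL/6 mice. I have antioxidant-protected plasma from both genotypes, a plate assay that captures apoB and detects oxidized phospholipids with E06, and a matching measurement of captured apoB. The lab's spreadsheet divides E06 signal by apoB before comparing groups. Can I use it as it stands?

The question is about how oxidized the particles are, and E06 divided by apoB expresses exactly that. I'd need signal per plasma volume if I were claiming total depletion, as after 4APP in wild types, where LDL/VLDL cholesterol halves but isolated LDL is almost twice as oxidized. Here I'm making no claim about the total, and differences in particle number would only muddy my comparison. I'll keep both readings in range, calculate the ratio for each mouse, and compare genotypes with the spreadsheet unchanged.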